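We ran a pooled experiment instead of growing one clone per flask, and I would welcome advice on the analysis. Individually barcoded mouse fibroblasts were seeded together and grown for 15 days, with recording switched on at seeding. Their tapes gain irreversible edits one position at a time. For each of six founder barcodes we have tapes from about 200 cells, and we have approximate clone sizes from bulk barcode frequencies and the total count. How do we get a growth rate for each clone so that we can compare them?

Treat each barcode as its own population descended from one cell 15 days ago. Your most consequential choice is how to date the six trees. Resist saving time by fixing UPGMA topologies and fitting only their branch lengths with an editing model. Growth can come out over twice as high, which could swamp real differences between clones. One unproven explanation is that a misassigned cell strips shared leading edits from its supposed ancestors, so the model moves their divisions toward seeding.

1. Split the cells by barcode and run SciPhy in BEAST 2 with both topology and node times free. Hold the origin at 15 days, let editing rates differ between tapes, and let insertions have different probabilities. Run the clones in parallel. Each should need less than the two weeks or so required for a thousand cells.
2. If you lack the computing, use the same fallback for all six. Calculate order-aware distances, build UPGMA, multiply all branches by 15 divided by that tree's root height, and fit a birth-death-sampling model to the unchanged result. Dates may be early, and intervals will omit tree uncertainty, so small differences will be unconvincing. Avoid this route where tapes filled early or the editor was gradually silenced.
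3. Fit a sampling fraction for each clone. Then rerun with it fixed at cells analysed divided by clone size, to see how far that assumption moves growth. Fixing it can introduce bias, possibly because cells are recovered unevenly, so regard the fitted fraction as an effective quantity.
4. Compare clones on r, division rate minus death rate, with intervals. The trees cannot separately resolve division, death and sampling.
5. Test exp(15r) against each clone's size and ln(2)/r against known fibroblast doubling times. Keep both tests for models with several growth phases, which can hit the right size through an impossible initial burst.

This advice has had little testing on growth rates, so take a failed check seriously.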